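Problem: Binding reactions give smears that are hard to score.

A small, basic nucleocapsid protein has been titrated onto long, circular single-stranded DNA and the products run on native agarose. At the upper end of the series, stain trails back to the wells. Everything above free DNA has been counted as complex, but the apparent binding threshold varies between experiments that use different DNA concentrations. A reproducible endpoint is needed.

Explanation: That endpoint mainly measures aggregation. A protein such as mature NCp7 first condenses individual circles, which then migrate faster than unbound DNA. The particles fuse in a later, concentration-dependent step, producing smears and well signal.

Action: Dilute DNA and protein together, keeping their ratio fixed, until the DNA is at 1 ng/µL, or roughly 3 µM nucleotides. Incubate at 37 °C for 30 minutes at pH 7.4 with 1 mM magnesium and 100 mM NaCl. Titrate through one protein per 8–10 nucleotides, and look below the free band. Take the point of greatest mobility as maximal compaction, and log the onset of smearing separately. A discrete slower band suggests coating without much condensation.

If smears persist, check for surplus protein, missing magnesium, low salt, prolonged incubation or linear molecules in the template.

Limits: This behaviour is known chiefly from one protein family on long circles. For another protein, determine the thresholds yourself and check particle size by light scattering or atomic force microscopy.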